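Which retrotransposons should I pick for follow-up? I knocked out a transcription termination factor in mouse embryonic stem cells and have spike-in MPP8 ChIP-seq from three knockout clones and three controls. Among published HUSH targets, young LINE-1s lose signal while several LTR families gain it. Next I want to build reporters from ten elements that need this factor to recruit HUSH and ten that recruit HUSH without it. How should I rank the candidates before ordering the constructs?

A ranking based on these tracks could fill your "recruits HUSH without it" set with elements that have actually lost HUSH. MPP8 also binds chromatin independently of HUSH, notably at TRIM28-bound LTRs, where it can rise as HUSH leaves. Published targets can carry both complexes, and spike-ins cannot tell them apart.

Hold the order until you have profiled TASOR, the defining subunit, in both control and knockout cells. An endogenous tag is preferable because its antibodies are problematic. Profile TRIM28 too.

Keep candidates that have TASOR and MPP8 in controls. Split them by TRIM28 occupancy and H3K9me3, with LINE-1s and LTRs apart, and calculate log2(knockout/control) from normalized signal for each subunit.

Then rank on TASOR. Elements that lose it go in your dependent set, even if MPP8 climbs. Only those that keep it qualify for the other set, and you may find fewer than ten. Also look at peaks that have MPP8 without TASOR in controls. A matching gain at those bound by TRIM28 points to an effect outside HUSH.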